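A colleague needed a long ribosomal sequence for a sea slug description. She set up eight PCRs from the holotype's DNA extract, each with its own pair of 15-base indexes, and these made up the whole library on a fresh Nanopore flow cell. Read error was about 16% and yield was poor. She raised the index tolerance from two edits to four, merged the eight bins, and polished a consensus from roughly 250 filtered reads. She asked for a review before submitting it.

Her approach is sound. Four edits would worry me in a pool of different specimens, where noisy indexes can send one animal's reads into another's bin and spoil its consensus. All eight of these reactions came from one extract, however, and nothing else was loaded. A read that lands in the wrong bin still comes from the holotype's extract, and the bins were merged anyway. Tightening the match would discard useful depth, so she should keep her setting.

Only the ordinary finishing checks remain. She should confirm that indexes and primers were trimmed, then cluster the reads or search them against references, because universal primers may amplify food or organisms living on the slug. Such reads would appear at any index tolerance and should be removed before the final polish. Her depth is comfortably above the usual target of 100. She should inspect homopolymers and compare with any available Sanger fragment, with and without indels. If those checks are clean, she can submit without another run.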